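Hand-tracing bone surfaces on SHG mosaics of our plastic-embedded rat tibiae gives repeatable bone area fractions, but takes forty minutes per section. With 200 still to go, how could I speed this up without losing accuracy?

I'd train a pixel classifier in ilastik, QuPath or Fiji's Labkit, then correct its masks by hand. Your existing tracings give you a reference, and review may take only five to ten minutes per section.

Downsample to about 2 to 3 µm per pixel and correct any tile shading. Train on five to ten sections spanning your groups and imaging days, including dim bone, marrow and fibrous tissue. In thin undecalcified sections, ordered collagen in deep osteoid can form a rim brighter than mature bone, so label both as bone if your tracings did. If you need mineralized area alone, check the boundary against backscattered electron images of a few of the same sections. Then fill lacuna-sized holes and remove specks using fixed size limits. Keep drawing the region of interest yourself, since periosteum and growth plate cartilage also give SHG.

Validate on 15 to 20 traced sections that weren't used for training. Plot the differences in bone area fraction against the means, and accept the method if they're comparable to your own retracing error, with no bias between groups. Then freeze the settings, batch process everything, including the sections already traced, and review the overlays blind.

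If your bone is uniformly bright, try a light blur and threshold macro first, as it may be enough. If automation struggles with dim patches, use point counting instead. A randomly placed grid with about 200 points landing on bone gives an unbiased estimate in roughly ten minutes, with slightly more noise.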